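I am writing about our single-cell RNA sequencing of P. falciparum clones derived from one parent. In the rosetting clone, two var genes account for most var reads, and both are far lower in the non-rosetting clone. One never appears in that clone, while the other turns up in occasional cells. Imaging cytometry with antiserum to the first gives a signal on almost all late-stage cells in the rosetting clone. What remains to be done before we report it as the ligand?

Put both genes' products through functional assays simultaneously. Express each NTS-DBLα, compare erythrocyte binding, and raise IgG against each to see which breaks rosettes, including unrelated-variant controls. Your favorite could be clone-specific and present on almost every cell while a second PfEMP1 beside it does the binding. Occasional expression in the negative clone leaves that second candidate fully eligible. Dual display has little supporting evidence so far, and reads cannot prove it, so try two-color staining after cross-adsorption. Report a ligand once binding, disruption and staining converge.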